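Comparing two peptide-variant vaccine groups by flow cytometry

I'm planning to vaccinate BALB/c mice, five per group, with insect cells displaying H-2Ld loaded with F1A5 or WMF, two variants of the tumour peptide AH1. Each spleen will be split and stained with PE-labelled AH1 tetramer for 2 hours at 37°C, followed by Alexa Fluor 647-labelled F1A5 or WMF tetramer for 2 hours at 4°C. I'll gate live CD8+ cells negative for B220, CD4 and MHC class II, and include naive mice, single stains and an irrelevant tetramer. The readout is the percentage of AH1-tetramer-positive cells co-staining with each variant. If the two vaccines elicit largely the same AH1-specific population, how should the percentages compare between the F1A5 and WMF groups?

For each variant tetramer, the co-staining percentage should be about the same in both vaccine groups, within mouse-to-mouse variation. The F1A5 and WMF tetramers need not give the same value as each other.

Cross-reactivity depends on a cell's receptor, so similar AH1-specific populations should stain similarly whichever vaccine expanded them. Expressing the result as a percentage of AH1-positive cells removes differences in response size.

Staining with AH1 first could occupy or internalise receptors and reduce the second signal. However, both groups get the same sequence, so equivalent populations would be affected equally. If each group instead co-stained preferentially with its own immunising variant, that would indicate different repertoires.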